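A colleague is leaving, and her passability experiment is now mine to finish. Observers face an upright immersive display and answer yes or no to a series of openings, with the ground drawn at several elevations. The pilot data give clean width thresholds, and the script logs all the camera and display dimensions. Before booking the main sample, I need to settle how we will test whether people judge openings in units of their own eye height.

What will I divide by? The logs tell me how far the camera is above the ground, but they can't tell me how high anyone feels. Experienced eye height might be a quarter larger or smaller, depending on the scene. Worse, lifting the ground can pull perceived eye level up too, weakening my manipulation. Perfect scaling could then look like a drifting ratio.

I therefore need a closing block for every observer, covering every elevation. Nobody changes position, and the opening stays one width. They adjust a horizontal marker until it seems level with their eyes, five times from above and five from below, with scenes mixed randomly. Blank trials will expose any general setting bias.

I'll take the screen distance from the opening's base in that condition to the average marker, multiply by the opening's simulated distance, and divide by the distance to the screen. That gives the personal eye height by which I divide each threshold. I'll also log the marker relative to the vanishing point, since it can go up while height above ground goes down.

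Support for this denominator is modest, so I'll present the camera-based ratio too and check both for constancy within observers.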